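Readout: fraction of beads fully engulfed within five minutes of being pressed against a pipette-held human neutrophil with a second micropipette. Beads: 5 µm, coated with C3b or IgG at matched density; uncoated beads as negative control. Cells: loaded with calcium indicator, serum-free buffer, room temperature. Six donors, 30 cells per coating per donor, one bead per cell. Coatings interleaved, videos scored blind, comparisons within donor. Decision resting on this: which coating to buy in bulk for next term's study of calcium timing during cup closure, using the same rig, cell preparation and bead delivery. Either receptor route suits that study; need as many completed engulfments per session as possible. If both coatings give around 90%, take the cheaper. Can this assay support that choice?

What I am counting is how often a bead, placed on a held cell, looks fully enclosed within five minutes. What I need next term is a supply of cups that close on this rig. Those are nearly the same quantity, so I need to see where they could come apart.

Pressing the bead onto the cell bypasses encounter and helps adhesion, which could make a weak opsonin look as good as a strong one. That would matter for ranking uptake in suspension, but next term's beads get the same help. Likewise, serum-free buffer, room temperature and calcium buffering by the indicator could penalise one route, perhaps complement, whose receptors depend on the cell's activation state. Any such penalty will also apply next term, so I want it in the comparison.

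Could I get a high score without coating-driven engulfment? If contact alone triggers uptake, the uncoated beads will show it. A bead merely stuck to the surface can look internal when it lies over a spread cell, but here I am watching a 5 µm bead meet a cell less than twice its diameter, with the cup's advance on video. Adhesion and stalled cups should be distinguishable from enclosure. I can't resolve final membrane fusion, but the timing study will see closure through the same optics.

Could real successes go uncounted? A bead finishing at eight minutes scores as a failure. Since I handle cells one at a time and want completions per session, slow uptake is a real cost, and the cutoff reasonably reflects it. Interleaving covers cell ageing, pairing covers donor differences, and one bead per cell avoids effects of earlier uptake.

With 180 cells per coating and success near 90%, the standard error of the difference is about three percentage points. That gives a 95% interval of roughly six to eight points either way, wider if donors differ in which coating they favour. I could miss a small advantage, but it would be worth only about two engulfments in 30 attempts. A ceiling could also hide different receptor potencies, but either route suits me, and extra potency can add few successes at 90%.

The assay supports the purchase. I'll run it as planned, buy the clear winner if there is one, and take the cheaper coating if both come out around 90%.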